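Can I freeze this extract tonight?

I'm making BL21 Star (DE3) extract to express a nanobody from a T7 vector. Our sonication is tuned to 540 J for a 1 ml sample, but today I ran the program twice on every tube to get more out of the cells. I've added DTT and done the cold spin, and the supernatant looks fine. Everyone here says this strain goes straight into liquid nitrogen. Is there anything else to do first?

Yes, give it a run-off. Keep the supernatant at 37°C for one hour, respin it (12,000 × g, 10 minutes, 4°C), and freeze the liquid.

Your colleagues are right at 540 J/ml, but two rounds put you at 1,080. That much sonication costs activity, and the incubation then helps even with this strain and T7. The amount you regain isn't well established, so freeze one tube now and compare nanobody yields. Next time, a single round with direct freezing will probably serve you best.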